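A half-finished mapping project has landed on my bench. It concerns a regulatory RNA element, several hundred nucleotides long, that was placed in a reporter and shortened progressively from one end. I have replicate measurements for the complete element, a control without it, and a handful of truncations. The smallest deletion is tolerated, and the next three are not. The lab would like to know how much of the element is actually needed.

What do those three failures tell me? Each cut removed sequence, but it also left a remnant and made a new junction. If all three left part of one dispensable structure, that remnant might be disabling the core every time. More replicates would simply reproduce the effect.

So I need a predicted or probed structure, followed by deeper cuts that remove whole domains. I will put several endpoints 5–10 nt apart just past each domain's inner edge. Lacking a trustworthy fold, I will step through every 20–25 nt.

I will compute (truncation − control)/(complete − control) and judge it against control variability. My boundary comes from the shortest construct that works reliably, preferably alongside working neighbors, even if longer constructs are dead. The series ends only when further cuts stay dead through removal of the next entire domain.

Little evidence exists on how often activity comes back, or why. Extending the series tests it for my element, and if nothing comes back, I will report the original boundary.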